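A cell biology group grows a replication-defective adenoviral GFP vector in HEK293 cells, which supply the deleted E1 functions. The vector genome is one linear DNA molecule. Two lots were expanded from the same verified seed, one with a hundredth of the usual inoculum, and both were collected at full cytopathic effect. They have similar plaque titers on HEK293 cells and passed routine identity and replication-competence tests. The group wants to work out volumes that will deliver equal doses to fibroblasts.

The GFP cassette sits on the same DNA molecule as the genes needed to make a plaque. That linkage determines what the titer means.

In general, useful titer equals plaque titer × f, where f is the fraction of plaque-forming particles carrying the desired sequence. With a segmented genome, complementing cells can make one whole segment dispensable. Particles lacking it may then multiply during the solitary infections of a sparsely seeded culture, lowering f without lowering titer.

Here there is no separate segment to leave behind. Packaging the genome also packages the cassette, so f is approximately one for both verified lots, and the ordinary calculation follows.

Each plaque arises from one infectious unit. Plating v milliliters at fractional dilution d from a stock of titer T therefore gives an expected count P = T × d × v. Rearranging gives T = P / (d × v). Average replicate wells, then add a volume of N × m / T for N fibroblasts at multiplicity m. Use the same m for both lots.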